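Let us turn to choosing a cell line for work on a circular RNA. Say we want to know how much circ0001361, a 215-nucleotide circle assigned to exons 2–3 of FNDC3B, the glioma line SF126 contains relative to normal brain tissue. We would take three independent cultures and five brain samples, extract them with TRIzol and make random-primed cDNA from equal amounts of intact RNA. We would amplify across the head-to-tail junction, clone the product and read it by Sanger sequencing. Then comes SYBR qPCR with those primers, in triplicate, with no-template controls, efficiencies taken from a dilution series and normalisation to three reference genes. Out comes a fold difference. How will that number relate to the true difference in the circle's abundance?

With a circle this small, the first thing to consider is rolling-circle reverse transcription. The enzyme can lap 215 nucleotides several times, producing multiple junction copies per molecule. That would inflate an absolute count, but the template is the same in SF126 and brain, and with intact RNA and identical reaction conditions the factor should largely cancel in the ratio.

A junction could also arise from template switching on linear FNDC3B RNA or from a rearranged transcript, and Sanger sequencing alone would not exclude these. However, they would have to supply a substantial share of the signal in one group to matter. Template switching is usually rare and seldom lands exactly on splice sites, and nothing here suggests a rearrangement.

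Finally, reference genes can differ between cultured cells and tissue. Using three, with equal RNA input, lets you see this directly in their Cq values, and a small shift would affect only a small fold difference.

Your number should therefore be a fair estimate of the true fold difference, in both direction and approximate size. Report it as abundance relative to the reference transcripts in SF126 versus bulk brain, rather than as copies per cell.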